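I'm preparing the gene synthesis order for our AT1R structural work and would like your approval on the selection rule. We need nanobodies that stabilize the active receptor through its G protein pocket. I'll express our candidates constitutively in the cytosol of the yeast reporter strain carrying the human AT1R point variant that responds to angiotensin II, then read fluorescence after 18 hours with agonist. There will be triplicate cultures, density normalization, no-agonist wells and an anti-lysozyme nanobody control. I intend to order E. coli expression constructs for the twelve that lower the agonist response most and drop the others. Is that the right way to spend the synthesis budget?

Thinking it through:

The rule assumes that a nanobody occupying the G protein pocket will compete with the G protein and lower signaling. That is reasonable for a short assay with a fixed amount of receptor. Here the nanobody is present throughout receptor synthesis and trafficking, and fluorescence accumulates for 18 hours, so receptor abundance can change too.

Human GPCRs often fold and reach the surface inefficiently in yeast, and AT1R needing a variant to respond suggests that it functions only marginally there. A nanobody that stabilizes it could increase the functional pool or protect it from degradation. Because binding is reversible, those extra receptors could still signal whenever they are unoccupied, and the pathway amplifies their output. A desired binder could therefore raise fluorescence, or leave it unchanged if rescue balances competition.

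Do the controls catch this? Triplicates and density normalization handle noise and much of the growth effect. The anti-lysozyme nanobody covers general expression burden, but cannot mimic stabilization of the receptor. No-agonist wells reveal basal activation, but could miss extra receptor that stays quiet until angiotensin arrives. Poor folding in the reducing cytosol could hide some candidates, though many nanobodies tolerate it, so I consider that secondary.

Even strong suppression is ambiguous, since a nanobody that holds the receptor inactive or traps it inside the cell would also lower the response. The twelve strongest suppressors could thus include the wrong conformational class while excluding good active-state stabilizers.

I would not approve this rule. I can't say how often the signal will reverse, but I am fairly confident that its ranking is unreliable for your purpose. Before ordering, I would keep both enhancers and suppressors, along with unchanged candidates where practical, and use the existing clones to compare receptor binding with agonist versus an inverse agonist. I would spend the budget on the twelve with the strongest agonist-dependent binding.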